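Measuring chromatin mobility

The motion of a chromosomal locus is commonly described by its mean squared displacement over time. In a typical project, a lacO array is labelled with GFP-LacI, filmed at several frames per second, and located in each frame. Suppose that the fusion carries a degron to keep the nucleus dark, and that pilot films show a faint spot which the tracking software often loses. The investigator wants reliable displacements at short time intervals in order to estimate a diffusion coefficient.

Reliable tracking begins with a well-filled array. Although a degron lowers background, it also destroys bound molecules, so that Kd,app = (koff + kdeg)/kon. Here kdeg, the degradation rate constant, adds to koff, the dissociation constant per unit time, while kon describes association. Slow binders to release, such as LacI, can give spots tenfold or more dimmer than stable protein at equal background. Localisation error then inflates the measured displacements.

Longer exposure is a poor remedy. When background shot noise dominates, a spot r times dimmer needs about r² times the exposure, which blurs the motion of interest.

Instead, express stable protein from a weak promoter. Further severalfold gains can come from placing GFP at LacI's C-terminus and using symmetric operators. Image a range of expression levels with fixed settings, plot background-subtracted spot intensity against surrounding nuclear intensity, and track at the lowest expression near the plateau.

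These magnitudes derive from yeast and a single degron, which may also interfere with binding directly. Compare constructs at matched background to establish the difference in your own cells.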